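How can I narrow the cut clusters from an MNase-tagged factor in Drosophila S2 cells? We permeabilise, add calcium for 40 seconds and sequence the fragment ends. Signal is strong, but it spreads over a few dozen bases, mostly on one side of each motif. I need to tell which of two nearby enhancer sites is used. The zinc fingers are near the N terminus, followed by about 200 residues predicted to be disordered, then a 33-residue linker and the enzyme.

Most people would first trim the linker, but your real tether includes that 200-residue tail. Taking out 25 residues leaves about nine tenths of the flexible chain, so expect little change. Trimming also carries risk in other proteins, where a folded domain keeps the terminus away from DNA and cutting can vanish.

Try MNase at the N terminus, near the fingers, retaining the whole linker. Changing the attachment point can change which flanks get cut, although it does not guarantee narrower peaks. Establish that cleavage depends on calcium, then choose the time within 10–60 seconds that best separates known sites from background.

For either construct, multiply end counts by genome size over mapped fragments and subtract a similarly normalised free MNase track. Orient strong, isolated motifs alike and average their signal. Your one-sided pattern may itself reveal which enhancer site is responsible, and mutating the sites individually will test that assignment.

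This guidance rests on a handful of yeast factors, so compare any redesign directly with your current fly construct.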